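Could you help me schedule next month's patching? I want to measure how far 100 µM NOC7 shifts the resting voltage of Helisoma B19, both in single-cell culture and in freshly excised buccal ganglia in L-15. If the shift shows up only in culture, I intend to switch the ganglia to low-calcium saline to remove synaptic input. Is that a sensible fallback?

Expect the shift only in culture, because the ganglion's nitric oxide synthase activity suppresses it. Low calcium won't clarify matters, as it also interferes with B19's own calcium entry. Instead, book 1 to 2 hours before recording to bathe the ganglia in 1 mM L-NAME together with 100 µM 7-nitroindazole. Keep NOC7 at 100 µM, and a depolarization of approximately 3 mV will reappear. That recovery doesn't exclude a role for circuitry, but it gives you a response to measure. Put the inhibitor incubation on your schedule in place of the saline switch.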